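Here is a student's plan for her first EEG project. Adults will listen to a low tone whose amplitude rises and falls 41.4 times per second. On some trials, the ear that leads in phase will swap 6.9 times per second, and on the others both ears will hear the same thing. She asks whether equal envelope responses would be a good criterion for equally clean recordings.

Multiply 6.9 by six and you get 41.4. A harmonic of the swapping response sits right on her envelope response and may boost it. You might predict a dip, as happens after a single phase change, but regular swapping tends to give a slightly taller peak, even in clean recordings. Tell her to modulate at 82.8 Hz, where the harmonics have tailed off and her criterion is safer. The evidence is limited and the cause unproven, so she should still look for neighboring harmonics in both conditions.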